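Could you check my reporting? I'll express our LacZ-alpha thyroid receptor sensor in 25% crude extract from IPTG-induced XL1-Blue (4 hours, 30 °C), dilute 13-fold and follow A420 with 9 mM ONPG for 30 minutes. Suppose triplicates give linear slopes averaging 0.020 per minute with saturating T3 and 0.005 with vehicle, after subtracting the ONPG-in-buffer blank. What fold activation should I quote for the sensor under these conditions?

The first thing I notice is the IPTG-induced extract, since an ONPG-in-buffer blank wouldn't remove any β-galactosidase activity it brought along. Such activity would add to both slopes and compress the ratio, and with a wild-type lacZ strain it would swamp your assay.

But XL1-Blue has no functional chromosomal lacZ, and its F′ carries lacZΔM15. IPTG therefore induces the omega acceptor, which is essentially inactive until an alpha peptide complements it. That is the partner your sensor needs. To move your ratio even from four to five, the extract would have to contribute about 0.00125 per minute, a quarter of the vehicle rate, and uncomplemented omega protein in extract diluted to about 2% won't plausibly do that. Any steady colour or haze from the extract shifts the intercept and leaves the slope alone.

So the vehicle rate is best read as the sensor's own ligand-independent activity, which belongs in the denominator. With linear traces and the same dilution for both, you can divide the slopes directly: 0.020 over 0.005 is 4.

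Quote fourfold activation with saturating T3 over vehicle, give the uncertainty from your triplicates, and state that it is the ratio of buffer-blank-subtracted A420 rates.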